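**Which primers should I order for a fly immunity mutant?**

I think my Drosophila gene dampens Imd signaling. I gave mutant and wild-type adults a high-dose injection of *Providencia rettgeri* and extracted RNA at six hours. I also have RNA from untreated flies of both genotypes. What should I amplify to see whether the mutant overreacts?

**Best answer**

Most people would amplify Diptericin, but at that dose and time it can look completely normal in flies lacking a real inhibitor. It may already be fully induced, though that explanation is unproven.

Order primers for *Attacin D* (*AttD*), which relies on Imd alone in this infection and still has room to climb. Subtract your reference gene's Ct from its Ct, subtract the mean of that difference in infected wild type, and report 2^(−ΔΔCt). Process the untreated samples too. An *AttD* increase counts even if Diptericin stays level.

Be careful with targets that also respond to Toll. *Defensin* takes both inputs after *P. rettgeri*, so it misses the loss of Pickle, which represses transcription driven by Relish alone. After *Listeria*, it depends only on Imd and does show that loss. If you switch stimuli, look for induction that vanishes in *Relish* mutants and survives in *spätzle* mutants.

Experience elsewhere is mixed, so try a *pirk* mutant alongside yours. If your readout fails to exceed wild type there, don't trust a negative.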